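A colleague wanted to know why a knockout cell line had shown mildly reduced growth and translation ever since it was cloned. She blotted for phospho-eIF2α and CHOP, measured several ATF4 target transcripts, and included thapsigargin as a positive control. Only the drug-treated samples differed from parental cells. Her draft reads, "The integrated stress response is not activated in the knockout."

The sentence goes beyond the data. Her control establishes that the assays detect intense, sudden stress. A weak, sustained response can escape all of them while still raising ATF4 translation. For now she should write, "These markers were unchanged, and low-level activation remains possible."

To resolve it, she should transduce parental cells and independent clones with a reporter in which ATF4's two upstream open reading frames control a red protein. GFP from a second copy of the promoter corrects for promoter activity and overall translation. She should run flow cytometry with and without ISRIB on four separate days, collecting about 5,000 single cells or more per sample. Each sample's median red/GFP is then divided by the same-day median for vehicle-treated parental cells, with days as the replicates.

Activation requires values consistently above 1 that both ISRIB and restoring the gene bring toward parental levels. She should check that GFP loss alone is not responsible, and test the genotype-by-treatment interaction, since ISRIB can lower parental values too. The approach rests on limited evidence, so ribosome profiling of endogenous ATF4 would be useful confirmation.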